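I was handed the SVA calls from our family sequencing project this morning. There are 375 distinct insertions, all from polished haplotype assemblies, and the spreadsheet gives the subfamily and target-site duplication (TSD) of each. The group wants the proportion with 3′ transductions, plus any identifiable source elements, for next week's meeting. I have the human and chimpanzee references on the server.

These segments get there because a parent's transcript runs through its tail into neighboring DNA. The first thing it meets is the parent's own TSD, and sometimes that is all it takes along, perhaps only 9 bp. My habitual 30 bp floor would erase those events. Insisting on one hit would lose others, since siblings in the reference can carry the same DNA.

I'll check that the boundaries are sound, align to subfamily consensuses, and collect everything non-SVA before each downstream TSD. Poly(A) doesn't count, nor do isolated substitutions, which most tails have. I won't mask repeats, as that could affect half or more of the real segments. Nor will I insist on an internal tail or another polyadenylation signal.

Longer pieces get mapped, and I need to look at all their strong hits. Anything followed by poly(A), or bracketed together with an SVA by one TSD pair, is probably a fellow copy. I want the locus without those marks, normally also found in chimpanzee. I'll map composites in parts but count each insertion once.

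Next I'll search upstream of each origin for an SVA, in both the references and our calls, and confirm it by finding its TSD in the carried segment. Sources can be rare or lost, so a clear origin is enough.

The tiny pieces need candidate parents, chosen by subfamily and shared variants. I'll align whole insertions to those parents with flanks attached. The extra bases must match right after the parent's tail, starting with its TSD, which I mustn't confuse with the new insertion's. Failures stay unresolved. Then I'll group insertions by shared segment and make sure their origins agree.

How much could be luck? With N parents and k bases I expect N/4^k matches, about 0.002 per segment for 500 parents and nine bases. That flatters A-rich sequence, and I have no measured false-positive rate, so unrelated SVA flanks will show me how short I can go. The group gets two proportions, one including the short calls and one omitting them.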